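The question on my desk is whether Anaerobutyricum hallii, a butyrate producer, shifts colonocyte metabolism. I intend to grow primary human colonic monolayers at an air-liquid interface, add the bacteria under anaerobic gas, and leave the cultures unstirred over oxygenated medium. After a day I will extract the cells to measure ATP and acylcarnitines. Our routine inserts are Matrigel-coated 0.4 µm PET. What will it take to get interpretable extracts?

I need a living sheet at harvest, or lower ATP could simply mean fewer cells. Inspecting our routine inserts in air won't assure me of that. Their monolayers develop damaged patches when the gas becomes anaerobic, and a day with Lactobacillus rhamnosus GG leaves most cells dead or detached. That collapse is established with the lactobacillus, so I shouldn't assume A. hallii does the same. But both A. hallii and the human cells stay viable for a day on 8 µm PET with an anchored, dried collagen I film, which makes my choice easy.

I'll anchor the collagen using plasma, aminosilane and glutaraldehyde, dry the gel to a film, and coat it with 1% Matrigel on an oxygen-impermeable insert. After six days submerged and four in air, I'll inoculate and plug the inserts in the anaerobic chamber, then return them to the normal incubator. Growth factors stay in, as removing them lowers viability.

Bacteria-free controls will get the same support, and I'll check whole-membrane live-cell coverage on sister inserts. I'm booking the extraction for 24 hours, on collagen-film cultures.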